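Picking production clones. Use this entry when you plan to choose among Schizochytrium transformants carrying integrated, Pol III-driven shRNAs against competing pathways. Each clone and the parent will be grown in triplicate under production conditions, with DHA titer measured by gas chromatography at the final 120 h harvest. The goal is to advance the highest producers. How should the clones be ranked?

Knockdown can fade in aging Schizochytrium cultures, which matters when early mRNA readings are used to predict late repression. Final production titer already includes any fading.

1. Express each result as grams of DHA per liter, because output is the selection criterion.
2. Calculate each clone's mean and spread, so that one lucky culture cannot decide the ranking.
3. Compare each mean with the parent's, to identify gains beyond replicate variation.
4. Advance the highest producers on their unadjusted titers, since this choice needs no mRNA time course.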